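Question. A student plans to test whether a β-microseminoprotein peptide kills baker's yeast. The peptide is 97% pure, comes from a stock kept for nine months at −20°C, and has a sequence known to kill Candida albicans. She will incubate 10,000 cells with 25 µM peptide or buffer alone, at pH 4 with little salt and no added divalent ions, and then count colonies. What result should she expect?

Model answer. The design specifies what goes into the buffer, but takes the stored material in whatever state it arrives. A molecule that binds an inhibitor can collect traces of it and carry them into an assay. Clean surroundings need not release what is already attached, so an intact molecule may do nothing.

Here the molecule is a peptide whose killing of Candida is known to be blocked by calcium. She may therefore see similar counts on both sets of plates, and call the yeast resistant or the stock dead without grounds for either. Whether baker's yeast is susceptible at all has to be tested.

Against Candida, stored β-microseminoprotein peptides can seem inactive even in acidic buffer without added calcium, probably because trace calcium binds them, and EDTA restores killing. She should add two conditions in replicate: 25 µM peptide premixed with 25 µM EDTA, and 25 µM EDTA alone, matched for volume and pH. The second is the baseline for the first, because the chelator can itself inhibit fungi. She should also run all four conditions on Candida, for four hours at 37°C. If peptide with EDTA kills Candida but spares baker's yeast, the difference lies with the organism under these conditions. If it kills where peptide alone fails, she should keep the stock and label it as needing EDTA.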